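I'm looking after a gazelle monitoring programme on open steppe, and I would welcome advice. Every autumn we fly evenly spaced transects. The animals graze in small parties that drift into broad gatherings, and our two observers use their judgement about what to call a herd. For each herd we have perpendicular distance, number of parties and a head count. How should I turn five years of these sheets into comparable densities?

Records like yours come from two acts: noticing animals and deciding which belong together. A gathering beneath the aircraft may be written down as several herds, while a similar one far off becomes a single large herd. Entries therefore dwindle and swell with distance even if nothing extra is missed. A detection model can fit this beautifully and still overestimate numbers, and adding herd size won't rescue it.

So begin by summing parties and gazelles within equally wide distance bands, for each year and overall. Graph those beside herd counts and average herd size, and resample transects to see whether one huge gathering is propping up an outer band.

If herds decline but the sums hold up, take that range as your strip half-width w. Density is gazelles within the strip divided by 2wL, where L is length flown. Verify that a smaller w gives much the same answer. If the sums drop too, reduce w or fit detection, ideally to separate parties.

Finally, adjust for observers and weather, and present an index, since even detection need not be complete detection.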